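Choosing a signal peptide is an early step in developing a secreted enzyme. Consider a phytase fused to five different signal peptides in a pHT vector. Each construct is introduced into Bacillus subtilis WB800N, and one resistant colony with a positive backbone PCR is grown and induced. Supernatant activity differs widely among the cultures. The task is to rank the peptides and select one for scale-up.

Verify free plasmid in every culture before ranking anything. Miniprep after lysozyme treatment, and require uncut plasmid and a complete digest pattern matching the original construct, neither appearing in untransformed cells. Backbone PCR cannot substitute, because WB800 and WB800N already carry chromosomal pBR322-derived DNA: bla, the ColE1 origin, part of tetA, and cat (neo-disrupted in WB800N). Recombination there can produce resistant clones with fewer cassette copies or none, making a good peptide look poor. Low activity alone does not prove integration, since peptides really do differ. Replace failing clones, or repeat in a clean host such as KO7.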